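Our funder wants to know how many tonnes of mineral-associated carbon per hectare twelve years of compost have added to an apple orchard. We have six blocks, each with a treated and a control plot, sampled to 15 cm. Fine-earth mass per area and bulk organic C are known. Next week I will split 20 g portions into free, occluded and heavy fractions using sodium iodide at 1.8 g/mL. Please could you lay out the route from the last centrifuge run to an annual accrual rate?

Your rate depends most on leaving the heavy pellet unwashed. Sodium iodide loads the soil with sodium, while its high concentration keeps particles flocculated. Rinsing lowers the salt concentration and raises pH, which probably disperses particles and dissolves organic matter. Expect three washes to remove roughly a tenth of total soil carbon. Richer soils tend to lose more, so the loss may not cancel between treatments and could hide part of the compost effect.

1. Before starting, confirm that the iodide powder contains negligible C and N. Agree halogen trapping with the analyser operator.
2. Use this liquid for every plot, and calibrate sonication in it.
3. After the last spin, aspirate all the liquid you can. Rinse the light fractions as normal.
4. Transfer the pellet to a tared dish, retaining the transfer water, and dry to constant mass at about 50 °C.
5. Record its mass including salt. Grind it all and keep it in a desiccator, since iodide absorbs moisture.
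6. Measure organic C. If carbonates are present, acid-fumigate weighed subsamples in a fume hood, because iodine may be released.
7. Calculate pool C (g/kg soil) = measured C (g/kg fraction) × salt-inclusive mass / starting dry soil mass. Salt lowers the concentration and raises the mass by the same factor.
8. Check recovery as 100 × summed pools / bulk C. Investigate values well below 90%, or a consistent gap between treatments.
9. Calculate stock (t C/ha) = pool C × fine-earth mass (t/ha) / 1,000. Compare equivalent soil masses if compost has changed bulk density.
10. Subtract control from treated stock within each block and divide by twelve. Report the mean and confidence interval across blocks as accrual relative to the control.

Evidence on the size of washing losses covers few soils. You can check yours by washing spare replicates and comparing their carbon pools.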